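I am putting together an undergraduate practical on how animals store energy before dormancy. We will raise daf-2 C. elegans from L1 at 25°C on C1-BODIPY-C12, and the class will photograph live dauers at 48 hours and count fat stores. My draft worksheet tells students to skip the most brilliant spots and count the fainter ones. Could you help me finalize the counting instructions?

These images arise because larvae eat the dye while growing and carry it into the nonfeeding dauer. In day 0 daf-2 dauers raised your way, the brilliant spots are predominantly lipid droplets. Skipping them as gut granules would make the whole class undercount fat stores. If anyone doubts their identity, show daf-2; glo-4 dauers of the same age, with identical dye and microscope settings. That strain has no gut granules, yet the pattern persists. Rewrite the worksheet to say, "Include the brightest spots and count them as lipid droplets."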